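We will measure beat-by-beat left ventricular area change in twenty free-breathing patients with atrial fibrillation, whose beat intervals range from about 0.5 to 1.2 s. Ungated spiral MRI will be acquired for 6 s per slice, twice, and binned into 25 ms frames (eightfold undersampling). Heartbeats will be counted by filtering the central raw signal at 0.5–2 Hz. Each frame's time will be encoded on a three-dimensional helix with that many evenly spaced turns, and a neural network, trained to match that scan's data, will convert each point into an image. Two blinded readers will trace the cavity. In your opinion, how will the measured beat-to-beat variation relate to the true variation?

The variation originates in filling, since a long interval generally produces a fuller ventricle and a larger subsequent contraction. The raw spiral data record this, but each eightfold undersampled frame depends on information borrowed from other frames.

Filtering then reduces the rhythm to a count, roughly seven beats in 6 s. Weak, closely spaced beats could be missed, but even a correct count discards their timing. Evenly spaced turns assign every beat about 0.85 s, whereas real beats differ from that by up to 0.35 s. A single such departure is about 40% of a turn and comparable to the whole of systole, and successive offsets can accumulate.

The network tends to produce similar images at neighbouring helix points, including the same angle on adjacent turns. Here those points may represent systole in one beat and diastole in the next, at different breathing positions. The helix's axial coordinate and the fit to the raw data allow some departure from periodicity, so variation need not vanish. However, the timing mismatch is large and each frame is weakly constrained, making blurred borders and attenuated unusual beats likely. Both readers would trace the same distortion, and the repeat scan would share the bias while sampling different beats.

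The measured variation will most likely understate the true variation, with beats pulled towards a common pattern, short beats represented worst, and some artefactual scatter added. Individual beat values will therefore be unreliable. A time encoding that does not impose one period, or one based on actual beat timings, should be used and checked on simulated irregular beats with known areas.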